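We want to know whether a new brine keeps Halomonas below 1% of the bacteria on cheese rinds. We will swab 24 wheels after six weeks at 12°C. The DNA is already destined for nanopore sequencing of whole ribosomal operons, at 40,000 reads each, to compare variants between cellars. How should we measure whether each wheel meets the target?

Meeting a target like this means trusting a low count from a mixed template. Sequences seldom pass through copying and identification equally well, and a disadvantaged one can look rare every time. Plant geneticists meet this when one primer favours a gene's minor transcript, making the major one seem scarce in every replicate.

If you reused your operon reads, Halomonas might be the disadvantaged sequence, and an ineffective brine would pass. Long-read 16S-ITS-23S profiling can yield no reads from a genus making up about a tenth of a sample, despite finding it in others. Neither 40,000 reads nor a positive wheel would guarantee that a negative wheel is under 1%.

The cause is unknown and labs disagree, so this is only a suspicion for your platform and genus. Check it with a mock community containing rind strains. Score the wheels by Halomonas-specific qPCR alongside total bacterial qPCR, using the same extracts, known positives and extraction blanks. Validate detection below 1% of 16S copies, and quote that limit for negative wheels.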